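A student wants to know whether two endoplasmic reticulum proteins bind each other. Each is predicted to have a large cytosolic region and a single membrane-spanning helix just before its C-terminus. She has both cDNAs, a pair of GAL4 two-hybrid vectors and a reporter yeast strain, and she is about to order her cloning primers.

**What would most people try first?** They would clone only the soluble regions, because the reporters are nuclear.

**Why might that mislead her?** The anchor region may form the binding surface or position the partners, so removing it can erase a real interaction. Intact tail-anchored proteins can still activate the reporters selectively.

**What should she build?** Her primary constructs should be full length, with GAL4 domains at the N-terminus. She should test anchor deletions alongside them, plus an unrelated anchored ER control. The supporting evidence is narrow, so that comparison is her check.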